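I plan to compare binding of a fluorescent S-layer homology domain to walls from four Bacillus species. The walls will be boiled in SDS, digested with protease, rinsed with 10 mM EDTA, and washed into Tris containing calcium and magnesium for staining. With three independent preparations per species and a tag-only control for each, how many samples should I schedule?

The count depends on whether that rinse changes what you are measuring, since a wash can take away lightly attached material and make it seem naturally lacking. On whole bacteria, EDTA can abolish labelling by these domains, probably by removing ligands in lipopolysaccharide or S-layers. A whole-cell survey therefore needs an untreated partner for every species, which doubles the work.

For that to matter, there must be a loose layer left to lose. Your detergent and protease will already have reduced the envelopes to peptidoglycan and its covalently attached polymers, which are the material you want to compare. EDTA can't extract those, and you restore the cations before binding.

Schedule 24 samples: four species, three preparations and two proteins. Run one preparation of each species per session, and report the results as binding to purified walls.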